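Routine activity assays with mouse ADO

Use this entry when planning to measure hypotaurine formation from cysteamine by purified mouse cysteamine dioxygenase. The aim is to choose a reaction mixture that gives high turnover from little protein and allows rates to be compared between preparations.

Most people start with plain buffer, which forfeits most of the attainable activity.

1. Include 55% (v/v) glycerol. Despite the viscosity, turnover rises about sevenfold at low cysteamine and 2.5-fold at saturation. Glycerol may orient cysteamine at the iron, or it may stabilize a protein form ready to bind.
2. Avoid substituting sucrose, PEG-200 or bovine serum albumin, because they inhibit.
3. Match glycerol between samples, counting stock carryover, because activation depends on dose.
4. Run the glycerol-containing assays in 20 mM HEPES and 50 mM NaCl, pH 8, at 25 °C.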